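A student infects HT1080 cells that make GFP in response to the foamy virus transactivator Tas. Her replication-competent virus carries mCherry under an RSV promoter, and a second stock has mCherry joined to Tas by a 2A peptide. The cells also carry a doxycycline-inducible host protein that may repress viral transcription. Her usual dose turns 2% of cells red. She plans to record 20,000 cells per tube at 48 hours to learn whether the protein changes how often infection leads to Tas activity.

**1. Which stock should she use, and how many red cells will be green?**

She needs the RSV stock, and should plan on about one in ten without doxycycline. Guessing half because the cells are permissive would be roughly fivefold too high. Tas must start from a weak internal promoter, whereas RSV can drive mCherry from silent or defective genomes too. The 2A stock hides that majority because only cells making Tas turn red. It counts active infections and may undercount infected cells tenfold.

**2. How many cells should she record?**

She should first run a low-multiplicity pilot to measure the red fraction f and the green share of red cells p, since the one-in-ten figure rests on a single construct, cell line and time point. Obtaining k double-positive events takes N = k/(f × p) cells, and the relative standard error of p is about sqrt((1 − p)/k).

With f = 0.02 and p = 0.1, her 20,000 cells would give 40 events and 15% error. For 400 events and about 5% error, she needs 200,000. Each condition needs its own calculation. If induction cut f threefold and p to 0.01, that tube would need six million.

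**3. What should she report and check?**

She should report both red titer and green share. With the RSV stock, repression of the internal promoter shows mainly in the share. With the 2A stock, titer falls while overlap stays high.

To test the indicator, she should deliver linked mCherry and Tas from a constitutive promoter in an unrelated vector. Most red cells should turn green, although this may supply more Tas than infection does. To test integration, she should count drug-resistant colonies from a single-cycle vector with a constitutive resistance gene, with and without induction, including an integrase inhibitor control. To exclude spread, she should confirm that adding that inhibitor at 24 hours leaves the 48-hour result unchanged. She cannot call red-only cells latent without showing reactivation, since defective genomes or cassette effects would look the same.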